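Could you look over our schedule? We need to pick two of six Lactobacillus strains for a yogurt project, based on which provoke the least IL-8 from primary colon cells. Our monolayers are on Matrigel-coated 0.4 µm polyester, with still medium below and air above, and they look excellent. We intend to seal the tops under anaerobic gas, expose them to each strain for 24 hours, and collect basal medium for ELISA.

Most people would go straight ahead with the inserts that look so good in air. Once the top is anaerobic, though, even probiotics can strip most cells from that membrane within a day. Your lowest IL-8 could then belong to the strain that left the fewest cells.

Change the support first. Use 8 µm polyester carrying a thin collagen film, since cells will not reach confluence over those pores with Matrigel alone. Treat the membrane with plasma for 5 minutes and 5% aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. Gel 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold on top, then dry it at 40 °C for at least 5 hours. Rinse, mount on an oxygen-impermeable insert, disinfect, and coat with 1% Matrigel.

This approach has had little independent checking, so pilot each donor through the full exposure beside your current inserts, imaging entire membranes. The composite can itself raise IL-8 severalfold. Rank strains only on intact sheets, against bacteria-free controls on the same support.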